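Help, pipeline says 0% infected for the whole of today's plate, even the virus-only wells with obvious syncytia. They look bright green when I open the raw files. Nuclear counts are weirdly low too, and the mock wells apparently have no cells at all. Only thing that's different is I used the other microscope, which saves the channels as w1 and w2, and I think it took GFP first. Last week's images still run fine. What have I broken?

Almost certainly the channels are swapped, so the pipeline is looking for nuclei in the GFP image. Mock wells have no GFP, hence no cells, and each syncytium counts as one object or is rejected as too big. Your data should be fine.

Open w1 and w2 from a mock well. If the nuclei are in w2, copy the pipeline and assign w2 to nuclei and w1 to GFP (under NamesAndTypes in CellProfiler). Test one mock and one virus-only well before rerunning the plate.

If counts are still off, check the other microscope's pixel size and bit depth, then adjust the nuclear diameter and intensity scaling. Either way, reset the GFP cutoff from today's mock wells, since last week's may not transfer. Keep one named pipeline per microscope.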